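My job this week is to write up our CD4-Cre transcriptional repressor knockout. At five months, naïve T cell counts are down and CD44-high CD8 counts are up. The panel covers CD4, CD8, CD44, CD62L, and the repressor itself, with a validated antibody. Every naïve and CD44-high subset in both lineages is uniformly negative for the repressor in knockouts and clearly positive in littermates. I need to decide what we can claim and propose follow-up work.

Before I attribute these cells to the mutation, I need to know that they are mutant. When deletion handicaps T cells, the few that Cre missed can expand and take over the CD44-high gate. Such cells would still make the repressor, though, and our stain shows it missing, cell by cell, from the very subsets I am interpreting at the age in question. Escape doesn't explain this population, and I can use the counts as they stand.

I'll write that repressor loss reduces naïve numbers and that repressor-deficient CD8 cells accumulate with a memory phenotype. The figure will show absolute counts per mouse beside the protein histograms.

The open question is whether the mutants differentiate abnormally or simply expand because naïve cells are scarce. I'll propose mixed marrow chimeras, where wild-type cells keep the compartment full. A shift that persists only among mutant cells there would favor an intrinsic effect. I'll also add CD122 and CD49d to assess virtual memory phenotype, and a BrdU pulse and chase to investigate the naïve loss.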